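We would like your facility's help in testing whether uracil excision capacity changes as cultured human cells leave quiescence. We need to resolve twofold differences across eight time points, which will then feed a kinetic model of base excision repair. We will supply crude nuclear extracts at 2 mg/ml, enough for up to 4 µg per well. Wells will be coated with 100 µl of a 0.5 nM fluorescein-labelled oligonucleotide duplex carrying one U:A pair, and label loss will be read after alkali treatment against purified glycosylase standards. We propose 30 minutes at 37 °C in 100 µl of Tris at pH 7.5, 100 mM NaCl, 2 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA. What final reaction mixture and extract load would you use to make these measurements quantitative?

Let's start with whether an extract will report on the same scale as purified enzyme. Nucleases could release label, but EDTA suppresses most of them, and uracil glycosylases work without magnesium. Losing AP endonuclease activity doesn't matter, because alkali cuts the abasic site. The U:A pair will mainly report UNG2, which suits cells leaving quiescence.

What we can't dismiss is how little DNA there is. Even with complete coating, we have 100 µl × 0.5 nM = 50 fmol per well. Taking an average protein as 50 kDa, the full load is 4 µg ÷ 50,000 g/mol = 80 pmol, or 80,000 ÷ 50 = 1,600 proteins per duplex.

The purified standard meets naked DNA, whereas the extract brings Ku, PARP1 and other abundant proteins that bind DNA perfectly well in EDTA and 100 mM salt. If just one protein in a thousand bound tightly, that could cover much of our substrate, and BSA would not prevent it. Since these proteins may change as cells resume growth, altered access could look like altered excision.

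Dilution would help, but might lose the weak quiescent signal. Unlabelled competitor DNA should draw those proteins away. It can also slow the glycosylase, so we want a modest amount, identical in samples and standards.

We would therefore use 100 µl of 20 mM Tris at pH 7.5, 100 mM NaCl, 2 mM EDTA, 1 mM DTT, 0.1 mg/ml BSA and 10 µg/ml sonicated salmon sperm DNA, for 30 minutes at 37 °C. Our working load would be 1 µg of extract, mixed with the competitor before it enters the well. We can be fairly confident of resolving twofold changes, though both amounts are starting estimates, and the model should treat the results as standard-equivalent activity rather than rates in chromatin.

Before the full series, we would run quiescent and peak-growth extracts at 0.25 to 4 µg, with and without a glycosylase spike, adjusting load and competitor until signal is proportional and both recover the spike fully. We would also include a matched T:A duplex to subtract uracil-independent loss.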